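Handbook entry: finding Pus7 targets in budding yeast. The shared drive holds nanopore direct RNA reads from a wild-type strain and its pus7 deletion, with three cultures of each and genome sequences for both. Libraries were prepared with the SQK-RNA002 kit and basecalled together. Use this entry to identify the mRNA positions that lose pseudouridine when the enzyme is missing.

Mismatch scoring misses real sites on RNA004, which largely removes U-to-C miscalls. These reads are RNA002, so score mismatch as usual.

1. Exclude genomic variants, because they mimic the signal.
2. Calculate C/(C + U) at well-covered uridines, because this chemistry often reads pseudouridine as C.
3. Keep positions where that fraction falls consistently in the deletion, which controls for ordinary sequence errors.
4. Check that known Pus7 targets appear, because results from other labs are mixed and the signal may not show everywhere. Confirm important candidates chemically.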